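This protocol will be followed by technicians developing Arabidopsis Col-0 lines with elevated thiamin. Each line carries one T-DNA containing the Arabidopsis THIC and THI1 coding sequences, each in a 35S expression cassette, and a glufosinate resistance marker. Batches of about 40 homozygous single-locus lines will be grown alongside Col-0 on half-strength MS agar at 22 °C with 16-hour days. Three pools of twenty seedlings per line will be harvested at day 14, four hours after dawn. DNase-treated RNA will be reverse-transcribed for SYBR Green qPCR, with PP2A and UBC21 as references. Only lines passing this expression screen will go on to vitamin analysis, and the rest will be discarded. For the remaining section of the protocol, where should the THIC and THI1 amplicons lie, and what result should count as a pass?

Our first instinct might be to put both amplicons in the coding sequences and demand some fold increase over Col-0. The references are sound, DNase deals with genomic copies, and a fixed harvest time controls for the daily rhythm in THIC. But those primers would count native and transgenic RNA together, so we need to ask what the native genes do in a successful seedling.

As that seedling makes more thiamin, its thiamin pyrophosphate can rise. This binds the riboswitch in the 3′ untranslated region of native THIC RNA and shifts processing toward unstable transcripts. Our transgene carries only the coding sequence, so it escapes that control. Native RNA may therefore fall while transgenic RNA rises, leaving an unimpressive total in just the line we want. We can't say how large the offset will be, but discarding is irreversible. THI1 lacks that riboswitch, yet its native transcript is abundant in green tissue, so a useful addition could also look small.

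Would measuring only the transgenes let us miss cosuppression? Silencing would hit the transgenic RNA too, and any weak line that slipped through would be caught by vitamin analysis. That is the cheaper mistake.

So we should place each amplicon across the junction between its coding sequence and the cassette's transcribed 3′ sequence, upstream of the polyadenylation site. A line passes when both transgenes give the correct product within the assay's quantifiable range in all three pools. Col-0 should give no specific product, so we normalize to PP2A and UBC21 and set no fold threshold against it. Because these primers also amplify the T-DNA, we require controls without reverse transcriptase to be negative or negligible. We can be confident in this as an expression screen, leaving the vitamin assay to decide which lines are best.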